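# BES can raise methane production in oxygenated lake water

In lake water incubations, the methanogenesis inhibitor 2-bromoethanesulphonate (BES) is expected to lower methane production or leave it unchanged, so control minus BES is read as the methanogens' share. Yet in roughly a third of incubations, BES raises net production. An unchanged rate could therefore hide inhibition offset by stimulation.

This happens in oxygenated surface water from mountain lakes, with 0.5 mM BES on a day-night cycle, within four days. The same lake responds differently on different dates. Whether it extends to other doses, lowland lakes or seawater isn't established. BES still inhibits methanogens and remains a standard tool in anoxic sediments, though stimulation there isn't ruled out.

The rise occurs even when methanogen mcrA or 16S rRNA transcripts are undetectable at the end of the incubation, and the methane becomes depleted in carbon-13. Evidence from a single case suggests that high light causes a similar isotope shift, and that both treatments raise transcripts of the (bacterio)chlorophyll synthesis enzymes DPOR and COR. One possible reason for the extra methane is that BES stresses photosynthetic bacteria into releasing it, although suppressed methane oxidation or BES acting as a substrate isn't excluded.

Whatever the cause, check your own water. Run triplicate methane time courses with and without 0.5 mM BES on several dates. Sample every 6–24 hours for 96 hours, because methane can fall before it rises. Include the same comparison in dark bottles to test for light dependence, and in 0.22 μm filtrate, where a rise points to abiotic chemistry.

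To judge the methanogens' role, start with mcrA and methanogen 16S rRNA genes and transcripts. Sample at both the beginning and the end, because early expression can disappear. These markers give no rate, so look for agreement to tell whether the approach is working. Expressed markers together with a fall under BES support a methanogen contribution, while production with markers absent throughout points elsewhere.

To look for other sources, start with dark and high-light (500 µmol m⁻² s⁻¹) treatments beside BES, and compare isotopes and transcripts. Responses vary, and light also inhibits methane oxidation, so concentration alone is ambiguous. You have a candidate source when methane, isotopes and transcripts shift together relative to the control.

If methane production rises with BES, do not use subtraction to estimate the methanogens' share. If it falls or stays the same, get mcrA or 16S evidence before crediting or dismissing them.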